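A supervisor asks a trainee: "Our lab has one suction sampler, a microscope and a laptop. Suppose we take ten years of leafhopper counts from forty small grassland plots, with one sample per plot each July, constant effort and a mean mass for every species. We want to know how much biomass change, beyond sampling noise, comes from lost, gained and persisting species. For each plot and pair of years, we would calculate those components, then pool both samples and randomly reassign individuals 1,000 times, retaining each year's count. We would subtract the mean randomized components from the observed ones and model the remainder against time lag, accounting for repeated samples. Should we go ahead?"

I need to work out what the shuffle treats as noise, because that is what we would subtract. The motivation is sound: a rare species can be missed in one July and caught in the next, producing apparent losses and gains in an unchanged community. Fixed species masses hide changes in body size within species, but that only limits the definition of biomass. Reusing samples across pairs creates dependence, which the model already allows for.

Retaining each year's count worries me more. After shuffling, each year's expected biomass is its count multiplied by the pooled mean mass per individual. The randomized components therefore sum, on average, to the change in count multiplied by that mean mass. Suppose a plot falls from 200 leafhoppers to 100, with every species halving. Biomass has halved, yet the shuffles also halve it, and our corrected total is zero. We would erase a real decline, along with the species losses it caused. Fixing counts would make sense if their differences reflected effort, but effort is constant, so they carry biological information.

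What would an unchanged community sampled with equal effort look like? Each pooled individual would be equally likely to come from either year. Assigning individuals by coin toss lets the counts vary, gives zero expected net change, and still generates the spurious losses and gains I want to estimate. It does assume independent captures, whereas leafhoppers are patchy and catches depend on weather. One sample per plot cannot separate that extra variation from real annual fluctuation, although noise of steady size should affect the intercept more than the trend with lag.

I would not go ahead as written, because the correction would remove abundance-driven biomass change by construction. I would use the coin-toss reassignment instead, and base the interpretation on trends with lag, since the remainder will probably still contain some sampling noise.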